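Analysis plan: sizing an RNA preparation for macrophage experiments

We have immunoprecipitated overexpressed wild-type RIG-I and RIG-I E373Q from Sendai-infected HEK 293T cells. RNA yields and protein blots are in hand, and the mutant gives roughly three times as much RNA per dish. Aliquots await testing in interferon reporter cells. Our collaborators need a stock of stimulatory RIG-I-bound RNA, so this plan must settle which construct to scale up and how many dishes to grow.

E373Q binds ATP but cannot hydrolyze it, and hydrolysis is how RIG-I leaves host duplexes. Abundant host RNA, especially 28S rRNA, apparently occupies this mutant in place of viral RNA. We therefore expect an essentially inactive stock from E373Q and will scale up wild type. Budgeting for one-third potency and tripling the dose would wrongly assume that viral capture is unchanged.

Before committing dishes, we will do the following.

1. We will transfect 250 ng of each preparation per well of a 24-well plate, defining background with irrelevant-protein and RNA-binding-mutant pulldowns from infected cells.
2. We will read relative activity per mass, A, from a wild-type dilution series, reporting background-level signals as upper bounds.
3. We will multiply A by Y, the mutant-to-wild-type ratio of RNA yield per recovered protein. Only a product near one would justify reconsidering E373Q.

The dish count will be the required wild-type RNA mass divided by wild-type yield per dish. Because our expectation rests on limited reporter evidence, a macrophage pilot will set the dose.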